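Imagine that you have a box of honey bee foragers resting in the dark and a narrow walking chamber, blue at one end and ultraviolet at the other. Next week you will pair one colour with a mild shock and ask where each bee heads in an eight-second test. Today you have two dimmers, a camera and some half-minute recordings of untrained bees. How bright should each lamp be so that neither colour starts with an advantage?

Most of you would turn the dimmers until those half-minute totals were equal. But time reflects both entering and staying, and bees linger in ultraviolet. You would end up dimming it until roughly two thirds went to blue first, and your short test would favour blue. That mechanism is plausible but unproven, so check your own chamber. Run eight-second trials at several ratios, fit first choice against log ratio, and take the fifty percent point. Then, with new bees, count first entries and separately plot occupancy each second. Calibrate on what you will score.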